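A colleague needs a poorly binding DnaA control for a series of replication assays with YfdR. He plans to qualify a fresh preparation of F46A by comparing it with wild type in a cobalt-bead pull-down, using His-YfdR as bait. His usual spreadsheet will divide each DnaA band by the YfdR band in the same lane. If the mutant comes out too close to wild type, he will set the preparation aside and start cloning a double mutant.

The spreadsheet could lead him to reject a useful control. It treats differences in recovered YfdR as handling error, yet wild-type DnaA itself raises that recovery through its Phe46-dependent interaction. F46A leaves it at the level of bait alone. Division thus marks wild type down and moves the two preparations closer together, which is exactly the outcome that would send him back to cloning.

The bench work needs little revision. He should combine 10 pmol of His-YfdR with 20 pmol of each DnaA, binding on ice at 20 mM imidazole and washing at 50 mM. He should also include each DnaA without bait, and bait without DnaA. After converting intensities to amounts with a dilution series of each protein, he should subtract each variant's bead background and express the remaining mutant as a percentage of the remaining wild type. The YfdR amounts belong in the report as separate entries.

I recommend removing the division by bait and accepting or rejecting the preparation on that background-corrected percentage.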